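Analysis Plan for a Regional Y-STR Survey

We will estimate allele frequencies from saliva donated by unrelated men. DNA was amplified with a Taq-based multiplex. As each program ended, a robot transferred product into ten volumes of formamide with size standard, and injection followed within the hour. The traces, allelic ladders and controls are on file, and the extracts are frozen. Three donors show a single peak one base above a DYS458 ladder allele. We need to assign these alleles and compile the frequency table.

A peak one base too long can arise when finished PCR product waits with active Taq, which may add a second untemplated base after the A-tail, even in a refrigerator. These products went directly into excess formamide and were run within the hour. They had no such wait, so the traces are already fresh references. We will treat the three peaks as candidate microvariants and follow the ordinary procedure, without a storage experiment.

1. Confirm that the size standard is correctly assigned in each injection, the ladders pass, the positive controls give their known types, and the negative controls are clean.
2. Apply the laboratory's validated analytical threshold and stutter filters. Inspect for pull-up, spikes and off-scale signal, and repeat any sample that fails.
3. Assign peaks that fall within the validated window, normally ±0.5 base, of a ladder allele.
4. For each off-ladder peak, subtract the size of the next smaller ladder allele in the same run. Check that the donor's other loci sit within their bins, which excludes a general migration shift.
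5. Reamplify the three extracts and run them through the same workflow, as is customary for off-ladder calls.
6. If the one-base offset reproduces, name the allele by its number of complete repeats followed by .1. If it does not, withhold the call until the discrepancy is resolved.
7. Look up confirmed variants in a Y-STR reference database, and sequence any whose repeat structure we intend to describe.
8. At each single-copy locus, calculate frequency as the number of men carrying the allele divided by the number successfully typed there. Tabulate multicopy loci as allele combinations.

The final table will give counts, frequencies and binomial confidence intervals. Confirmed microvariants will have their own rows and will not be rounded to neighboring alleles.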